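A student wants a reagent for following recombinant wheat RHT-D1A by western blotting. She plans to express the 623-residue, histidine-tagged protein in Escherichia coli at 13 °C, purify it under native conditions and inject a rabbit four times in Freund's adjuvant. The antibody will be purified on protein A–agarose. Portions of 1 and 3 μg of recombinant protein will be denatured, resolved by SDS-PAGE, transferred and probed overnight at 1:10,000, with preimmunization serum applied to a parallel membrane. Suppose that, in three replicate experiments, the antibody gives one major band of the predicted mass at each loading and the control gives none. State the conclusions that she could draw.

A protein of 623 residues should have a mass of roughly 65–70 kDa, including a small tag. One major band at that position indicates that the antibody recognizes the full-length recombinant protein, and that breakdown products or bacterial contaminants contribute little signal in this preparation. The blank preimmunization membrane indicates that the reactivity arose through immunization and is not due to pre-existing rabbit antibodies or the detection reagents. Agreement across three experiments shows that the result is reproducible.

The rabbit receives protein purified under native conditions, whereas the blot presents denatured protein, so one might ask whether the two expose different epitopes. They may, but this would matter only if she wanted to bind the folded protein, as in immunoprecipitation. Her purpose is western blotting, in which her samples will always be denatured. A polyclonal response normally includes antibodies to linear epitopes, and the band itself shows that enough binding survives denaturation. She has tested the reagent in the very format in which she will use it.

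She can therefore conclude that immunization produced an antibody that reproducibly detects denatured recombinant RHT-D1A at the predicted mass. It works at 1:10,000 with overnight incubation and detects both 1 and 3 μg, so its detection limit under these conditions is 1 μg or less. It is suitable for following the recombinant protein by western blotting.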